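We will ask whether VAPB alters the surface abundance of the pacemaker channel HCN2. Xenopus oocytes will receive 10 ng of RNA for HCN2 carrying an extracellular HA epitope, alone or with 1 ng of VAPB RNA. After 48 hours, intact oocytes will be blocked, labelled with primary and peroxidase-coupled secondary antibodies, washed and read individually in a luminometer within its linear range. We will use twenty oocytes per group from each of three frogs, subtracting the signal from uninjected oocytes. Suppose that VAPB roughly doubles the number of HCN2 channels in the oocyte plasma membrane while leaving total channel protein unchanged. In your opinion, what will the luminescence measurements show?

Let's start with what the light reports. Antibodies cannot cross an intact oocyte membrane, so we count HA epitopes facing the bath, and each step needs checking for whether it treats our two groups differently.

First we inject, and the extra RNA could compete for translation. But we are adding only a tenth more, and total channel protein is unchanged by assumption. The HA tag is the same in both groups, and VAPB sits mainly on the cytoplasmic side of membranes, so it is poorly placed to mask an external epitope.

Next we block and label. Antibodies are bivalent, so they can cluster channels and encourage internalisation, and crowding may stop all four tags on a tetramer from being occupied. A constant fractional loss cancels in our ratio. To erase a doubling, VAPB would have to halve the signal per channel, and we have no reason to expect that. Labelling in the cold keeps trafficking slow anyway.

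Then we wash, transfer and add substrate. The vitelline envelope and leftover follicle cells can retain antibody, and the oocyte may give a little light of its own, but uninjected cells share these backgrounds and we subtract them. A torn oocyte is different, because it admits antibody to internal channels and can read very brightly. That would need to be common to spoil the comparison, and discarding damaged cells should keep it minor. The dark pigment absorbs some light in both groups alike, and substrate timing is equally harmless if we keep it constant.

We should therefore see roughly twice the background-subtracted luminescence with VAPB as with HCN2 alone, with both above the uninjected signal before subtraction. Absolute counts will vary between frogs, so we normalise to HCN2 alone within each batch and expect a ratio near two.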